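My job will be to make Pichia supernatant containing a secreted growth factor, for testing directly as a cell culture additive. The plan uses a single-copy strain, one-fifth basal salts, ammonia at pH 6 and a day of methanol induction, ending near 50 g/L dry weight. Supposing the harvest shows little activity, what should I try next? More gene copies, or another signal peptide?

Both options assume that the medium is adequate, yet it has been reduced wholesale. That can remove something nobody thought of as a supply, and the cells take the blame. I'm reminded of mouse B cells, which switch poorly to IgE after spells without serum because its glucocorticoids go too.

My hidden supply is the ammonium left by neutralizing phosphoric acid. A fifth of the acid leaves enough for about 12 g/L of cells, and the pH controller won't necessarily keep it topped up. I could spend weeks rebuilding a strain that already secretes well.

In this medium, proteolysis can begin abruptly and clear out all the product, probably because nitrogen runs low. Looking after a day wouldn't distinguish that from no expression. So I'll keep the strain and include 5 g/L ammonium chloride before inoculation, preferably in the very first run. I'll measure ammonium and save samples for reducing gels every few hours, harvest by intact product, and diafilter before anything goes onto cells.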